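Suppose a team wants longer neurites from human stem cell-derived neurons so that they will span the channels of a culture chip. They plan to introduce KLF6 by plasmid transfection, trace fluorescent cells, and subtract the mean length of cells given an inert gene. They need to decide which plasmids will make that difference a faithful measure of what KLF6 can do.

Let control neurons have mean length C, and let fully active KLF6 add D. If a fraction p of fluorescent cells express the construct, and it retains a fraction a of normal activity, their expected mean is (1 − p)C + p(C + aD). The measured gain is therefore p × a × D.

KLF6-2A-mCherry brings p close to one, but a can fall to roughly a third. The design's success with the related VP16-KLF7 does not establish a for KLF6.

Untagged KLF6 has a equal to one by definition. With a separate, scarcer reporter, p can exceed about 0.9. Sacrificing a tenth of the gain is much better than sacrificing two thirds.

The team should therefore keep KLF6's stop codon and transfect four parts KLF6 or control plasmid with one part EGFP plasmid, using equal total DNA.

These rough values rest on limited work in rat neurons. For human cells, estimate p by immunostaining for KLF6. Before choosing any linked design, run both versions and require (linked − control)/(untagged − control), calculated from mean lengths, to be near one.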